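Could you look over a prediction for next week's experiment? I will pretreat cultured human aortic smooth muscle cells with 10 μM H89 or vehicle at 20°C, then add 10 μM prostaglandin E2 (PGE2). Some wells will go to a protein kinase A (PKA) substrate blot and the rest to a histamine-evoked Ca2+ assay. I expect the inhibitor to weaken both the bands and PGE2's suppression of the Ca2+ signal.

Your prediction is right. Expecting the two to fall together goes wrong in these cells with the cAMP antagonist Rp-8-CPT-cAMPS, which cuts phosphorylation while leaving maximal suppression in place. You are using H89, however. It abolishes PGE2-evoked phosphorylation and also lowers maximal suppression, so its effect will show at your high PGE2 dose.

Set up four groups: vehicle alone, PGE2 alone, H89 alone and H89 with PGE2. Keep the solvent concentration and pretreatment time equal throughout. Lyse the blotting wells after five minutes of PGE2, and normalize each lane to its protein loading. Challenge the remaining wells with one fixed histamine concentration.

Within each pretreatment, calculate fractional suppression as 1 − (Ca2+ rise with PGE2 / Ca2+ rise without PGE2). Repeat on independent cultures and compare the paired values. Since H89 also inhibits other kinases, describe the lost suppression as sensitive to H89.

Go ahead with the single-dose design, predicting that the evoked bands will disappear and that PGE2 will suppress the Ca2+ signal less.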